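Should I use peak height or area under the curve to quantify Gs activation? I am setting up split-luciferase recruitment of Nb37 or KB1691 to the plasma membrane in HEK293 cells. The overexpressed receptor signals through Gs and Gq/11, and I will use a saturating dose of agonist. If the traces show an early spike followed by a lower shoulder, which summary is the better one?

Neither is safe on the untreated trace alone. In this kind of assay, both sensors can report a Gq/11-dependent signal on top of the Gs response. It can be early and brief, which would particularly distort the peak, but it would count towards the area too. You can't identify it from the shape.

Split your wells into two sets. Give one 1 µM YM-254890, a Gq/11 inhibitor, for 30 minutes at 37 °C, and give the other 0.1% DMSO. Keep both treatments on during reading, and check that the inhibitor blocks a known Gq/11 response. Read every 30 seconds for 5 minutes before agonist and 30 minutes after, normalise each well to baseline, and subtract vehicle.

Now overlay the complete curves. Do this for each receptor, sensor and compartment you use, because the extra signal varies. If the curves match, you can skip the inhibitor for that condition. If they differ, show both, noting that inhibition also removes any real Gq/11 influence on Gs, and calculate your peak or area from the inhibitor curve.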